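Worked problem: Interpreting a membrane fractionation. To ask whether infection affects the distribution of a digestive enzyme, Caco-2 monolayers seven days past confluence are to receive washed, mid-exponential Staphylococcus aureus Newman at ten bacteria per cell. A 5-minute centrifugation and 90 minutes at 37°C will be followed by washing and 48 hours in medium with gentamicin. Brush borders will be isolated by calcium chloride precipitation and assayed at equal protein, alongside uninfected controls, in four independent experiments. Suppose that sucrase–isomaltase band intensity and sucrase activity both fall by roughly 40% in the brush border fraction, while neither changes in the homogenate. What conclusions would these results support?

My first thought is whether two days of infection could simply damage the monolayer. To explain a 40% fall, that damage would have to be substantial, and extensive loss of differentiated cells or enzyme degradation should also lower sucrase–isomaltase in the homogenate. It doesn't. Washing and gentamicin limit extracellular growth, detached cells are largely removed with the medium, and equal protein loading allows for modest cell loss. General toxicity therefore seems an unlikely explanation.

I also wonder whether infection changes what the calcium precipitation recovers. The fraction would need roughly two-thirds more unrelated protein to dilute the enzyme this much. That is a large shift for identically processed cultures, and residual bacteria are unlikely to supply it, particularly as intact ones pellet in the low-speed spin.

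I would conclude that infection reduces sucrase–isomaltase in the brush border fraction while leaving its total cellular level unchanged, supporting altered distribution. Because band intensity and activity fall together, the remaining enzyme appears catalytically normal. Impaired apical delivery, increased internalisation and microvillar remodelling could each produce this pattern, and these results don't choose between them or show that only this enzyme is affected.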